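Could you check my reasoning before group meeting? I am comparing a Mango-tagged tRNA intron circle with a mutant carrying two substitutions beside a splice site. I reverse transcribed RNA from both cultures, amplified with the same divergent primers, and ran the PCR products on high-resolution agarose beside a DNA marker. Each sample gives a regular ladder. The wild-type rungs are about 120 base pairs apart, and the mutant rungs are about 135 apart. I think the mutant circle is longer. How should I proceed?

Your reading is sound. I would hesitate if you had run the RNA circles themselves, because they can hold structure in urea, and a substitution mutant may then lag despite having the same length and junction. What you loaded was linear, double-stranded DNA. It carries neither the fold nor the base modifications of the original RNA, so you can size it against your marker as usual.

First, estimate the size of every clear rung. Next, plot size against rung number for each sample. Each additional rung represents one more trip around the template by reverse transcriptase, so the slope gives the length of the circle. Your spacings put the mutant at roughly 15 nucleotides longer, and you can present that as an approximate length difference.

To find out where the extra bases came from, purify the lowest rung that differs between the samples, along with its wild-type counterpart, and sequence both. Align each to its own precursor. Exon sequence at the mutant junction would show which boundary moved and by exactly how much.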